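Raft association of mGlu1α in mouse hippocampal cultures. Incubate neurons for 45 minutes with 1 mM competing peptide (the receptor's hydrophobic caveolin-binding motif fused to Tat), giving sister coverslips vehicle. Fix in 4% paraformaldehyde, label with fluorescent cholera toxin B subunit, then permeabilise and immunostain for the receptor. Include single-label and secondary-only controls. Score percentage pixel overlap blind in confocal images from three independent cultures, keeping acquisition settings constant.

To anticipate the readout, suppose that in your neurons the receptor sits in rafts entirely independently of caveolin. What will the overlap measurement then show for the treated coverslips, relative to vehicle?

If the peptide only competed for caveolin, a caveolin-independent receptor would stay put and overlap would match vehicle. But I need to check what else 1 mM would do. Tat peptides are usually used at roughly 1–10 μM, and attaching a hydrophobic, aromatic motif to that cationic sequence makes an amphipath resembling a membrane-lytic peptide. Such molecules often cause leakage at tens of micromolar.

Half a millilitre would contain 500 nmol of peptide. Roughly 100,000 cells, with around ten billion plasma membrane lipids each, provide about 2 nmol of surface lipid. That is a few hundred peptides per lipid, whereas bilayers can be disturbed at around one bound peptide per 10–100 lipids. Even if only 0.1% bound, I would be beyond that range. Binding takes seconds to minutes, so 45 minutes is ample for lipid reorganisation, endocytosis and injury. Aggregation or serum binding would have to remove nearly all the peptide to prevent this, and vehicle controls for none of it.

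I also have to consider what the pixels report. Rafts are roughly 10–200 nm across, below the confocal resolution of about 250 nm, so overlap will respond strongly to blebbing, dendritic beading and loss of surface label. Leaky cells could also admit the toxin to internal membranes, which makes the size and even the direction of the artefact less certain.

I therefore expect overlap to change, most likely falling below vehicle in visibly damaged neurons, even though caveolin plays no part. That would falsely suggest caveolin-dependent targeting. I would titrate at roughly 1–10 μM, check dye exclusion, and compare against a Tat peptide with a scrambled or mutated motif of similar hydrophobicity, while following an unrelated raft marker such as Thy-1. Only at a dose that leaves membranes intact would I expect unchanged overlap.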